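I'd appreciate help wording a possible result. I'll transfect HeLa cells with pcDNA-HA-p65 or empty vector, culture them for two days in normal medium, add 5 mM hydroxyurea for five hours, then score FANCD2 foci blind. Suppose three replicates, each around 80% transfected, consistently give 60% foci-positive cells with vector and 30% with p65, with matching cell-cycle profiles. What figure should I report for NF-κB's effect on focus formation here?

Report a 50% relative reduction in FANCD2 foci-positive cells, from 60% to 30%, which is a fall of 30 percentage points. You could write: "Activating NF-κB by p65 overexpression halved the proportion of HeLa cells with FANCD2 foci after hydroxyurea treatment (5 mM, five hours; 30% versus 60% with empty vector; three replicates), without altering the cell-cycle profile." Add the replicate values and a confidence interval for the difference.

I did consider whether one tagged subunit can stand in for active NF-κB. For it to fail, the extra p65 would have to stay in the cytoplasm or lack a working partner. But p65 carries its own transactivation domains, forms homodimers and pairs with endogenous p50, and expression from pcDNA's strong CMV promoter ordinarily exceeds what IκB can hold back. The small HA tag is well tolerated, and two days is ample for target genes to respond. This is a standard way to drive NF-κB activity, and naming it in the sentence is sufficient.

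The matching cell-cycle profiles argue against the fall being due to fewer S-phase cells, and blind scoring protects the counts from bias. With 80% transfection, untransfected cells probably dilute the effect a little. If they remain at 60%, the transfected cells would be roughly 23% positive. That is only an inference, so the measured halving is the figure to give.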